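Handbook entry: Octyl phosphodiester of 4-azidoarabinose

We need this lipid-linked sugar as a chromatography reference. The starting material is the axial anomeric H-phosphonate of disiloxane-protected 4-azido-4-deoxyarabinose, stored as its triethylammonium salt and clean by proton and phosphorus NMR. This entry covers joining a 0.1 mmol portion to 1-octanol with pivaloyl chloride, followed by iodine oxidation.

1. Use 2,6-lutidine for both stages. Pyridine, the customary solvent, can displace the activated anomeric phosphorus group, making an N-glycosyl pyridinium salt a major by-product. Lutidine's methyl groups hinder that attack.
2. Co-evaporate the salt with toluene and dry it under vacuum overnight, because water consumes the activator.
3. Stir it with octanol (0.5 mmol) in dry lutidine (2 mL) for ten minutes. Add pivaloyl chloride (0.45 mmol) dropwise at room temperature.
4. Allow about 22 hours, following aliquots by ³¹P NMR. Coupling is slow, but stop at completion, since further standing opens the disiloxane.
5. Add iodine (0.15 mmol) in 50:1 lutidine/water (1 mL) at 0 °C and stir for one hour. Avoid pyridine-based oxidiser, because displacement could happen here too.
6. Quench with thiosulfate in triethylammonium bicarbonate buffer and extract with chloroform. Chromatograph on silica with 0–10% methanol in chloroform containing 1% triethylamine, then wash with buffer to obtain the stable salt.
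7. Confirm a phosphorus signal near −2 ppm in CDCl₃. Expect about 40% yield, although the improvement over pyridine has not been quantified.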